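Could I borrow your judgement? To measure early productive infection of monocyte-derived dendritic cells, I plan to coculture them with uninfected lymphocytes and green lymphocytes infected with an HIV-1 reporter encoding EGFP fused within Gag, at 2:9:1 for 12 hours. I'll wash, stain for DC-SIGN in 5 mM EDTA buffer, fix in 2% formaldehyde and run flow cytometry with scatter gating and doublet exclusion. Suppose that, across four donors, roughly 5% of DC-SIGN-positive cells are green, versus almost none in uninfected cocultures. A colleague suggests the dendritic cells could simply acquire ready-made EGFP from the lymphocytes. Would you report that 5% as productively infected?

I'd start with what makes a cell green here. Because EGFP sits within Gag, the virions themselves are fluorescent, each carrying up to a few thousand copies. Dendritic cells capture HIV efficiently and concentrate it in compartments that washing cannot reach, and these lymphocytes are supplying it from the moment of mixing. Ingested lymphocyte fragments would add more. With one green lymphocyte for every two dendritic cells, I can easily see transfer accounting for the whole 5%.

Would my confidence improve with the EDTA and doublet exclusion? They should remove most attached lymphocytes, so conjugates worry me less. But a single dendritic cell containing green virions or debris passes both, and a fused cell might too. The uninfected cocultures contain no EGFP to transfer, so they only establish background.

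Then I ask how much real infection could be visible by 12 hours. New Gag requires reverse transcription, integration and late gene expression, which take roughly a day even in permissive T cells. In monocyte-derived dendritic cells, SAMHD1 makes reverse transcription slower and inefficient. I'd expect very little newly made Gag-EGFP this early.

So I wouldn't report the 5% as productively infected. Your colleague's explanation is the likeliest one, and I'd call these DC-SIGN-positive cells that have acquired Gag-EGFP. To measure infection, I'd run parallel cocultures with a reverse transcriptase or integrase inhibitor, pretreating the recipient cells and keeping the drug present. That blocks new infection while the already infected lymphocytes continue supplying green material. I expect the 12-hour signal to be largely unchanged. I'd then sample at about 48 to 96 hours, exclude CD3-positive events and count only the drug-sensitive fraction, checking by imaging for diffuse cytoplasmic Gag, since the drug also reduces the material available for uptake by stopping spread among lymphocytes.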